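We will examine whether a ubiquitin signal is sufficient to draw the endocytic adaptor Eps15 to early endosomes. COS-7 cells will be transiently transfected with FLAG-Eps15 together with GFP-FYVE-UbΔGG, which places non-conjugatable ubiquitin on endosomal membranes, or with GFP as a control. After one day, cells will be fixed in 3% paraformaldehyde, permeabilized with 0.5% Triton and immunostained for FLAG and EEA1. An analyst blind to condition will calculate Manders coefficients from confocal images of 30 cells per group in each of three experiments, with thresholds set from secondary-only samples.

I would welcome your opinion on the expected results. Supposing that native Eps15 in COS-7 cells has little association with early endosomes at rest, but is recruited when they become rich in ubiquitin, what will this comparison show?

Let's follow Eps15 from synthesis to the coefficient. Once made, FLAG-Eps15 can stay in the cytosol, join plasma membrane coated pits, or bind ubiquitin through its ubiquitin-interacting motifs. The FYVE domain concentrates ubiquitin on PI3P-rich endosomes, and the missing glycines prevent its conjugation to other proteins. Each contact is weak, but oligomeric Eps15 meeting a dense ubiquitin surface should hold on well.

Could excess Eps15 simply fill its usual sites and spill onto endosomes? To explain a difference, that would have to happen mainly in the ubiquitin group. Both groups overexpress it, and surplus protein should mostly remain cytosolic, so at comparable FLAG intensities spillover is an unlikely explanation. We have also supposed that native Eps15 responds to ubiquitin, so expression should affect the size of the effect rather than create it.

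Next we fix and permeabilize. Paraformaldehyde crosslinks the bound protein before Triton removes lipids, so we should retain it, and any loss of soluble Eps15 affects both groups. We then need EEA1 to mark the destination. Abundant FYVE protein can compete with EEA1 for PI3P and enlarge endosomes, but it would have to strip most of the marker to hide recruitment. That is mainly a concern in the brightest cells, since EEA1 also binds Rab5.

Finally, secondary-only thresholds leave diffuse FLAG counted as signal. The fraction of EEA1 overlapping FLAG could therefore be high in both groups. The fraction of FLAG intensity within EEA1-positive pixels is the informative coefficient, although cytosolic Eps15 will keep it well below one.

We should therefore see FLAG-Eps15 concentrated on GFP-positive, EEA1-positive endosomes with GFP-FYVE-UbΔGG, and a clearly higher FLAG-in-EEA1 coefficient. GFP controls should show diffuse staining and fine surface puncta with little endosomal enrichment. That supports sufficiency, and GFP-FYVE alone would formally assign the effect to the ubiquitin moiety.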